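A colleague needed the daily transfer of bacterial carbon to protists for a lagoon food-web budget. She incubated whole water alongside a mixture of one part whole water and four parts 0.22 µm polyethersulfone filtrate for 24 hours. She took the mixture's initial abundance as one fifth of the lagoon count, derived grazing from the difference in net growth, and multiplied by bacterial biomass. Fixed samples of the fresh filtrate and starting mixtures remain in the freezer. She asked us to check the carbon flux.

Four fifths of that mixture was filtrate, and nobody counted it. Coastal filtrate from polyethersulfone typically keeps 9-15% of the prokaryotes, although other materials differ. With passage f = 0.12, her mixture began at 0.2 + 0.8 × 0.12, or about 30% of lagoon abundance.

Its net growth is therefore too high by ln(0.296/0.2), about 0.39 per day. Grazing is the difference in net growth divided by 0.8, so it is inflated by about 0.5 per day. The budget gains a false daily flux of half the bacterial standing stock.

She should count the frozen samples, including dim cells, and obtain f as filtrate count over lagoon count. This check matters because the default is thinly supported. She should then recompute k = ln(Nₜ/N₀)/t from measured starting counts, take grazing as (k in the mixture − k in whole water)/0.8, and multiply by biomass. The divisor stays because grazers were diluted as intended.

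Passing cells are smaller and taxonomically different, and may grow at their own pace, so future runs need a filtrate-only incubation.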